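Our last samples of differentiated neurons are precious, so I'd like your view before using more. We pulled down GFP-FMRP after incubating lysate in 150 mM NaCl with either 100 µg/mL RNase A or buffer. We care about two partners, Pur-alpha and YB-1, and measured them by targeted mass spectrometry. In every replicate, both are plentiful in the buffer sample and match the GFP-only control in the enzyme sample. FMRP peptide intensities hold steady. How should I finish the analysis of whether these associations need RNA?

You can finish with the data you have and save the neurons. Extra digestions are needed when a partner stays on the bait after RNase treatment. It might then be tethered by RNA buried in a compact particle, and you would compare treated and untreated lysate at 450 and 600 mM NaCl before interpreting its persistence. Both of your partners already drop to control levels at 150 mM, so the enzyme plainly reached the RNA that holds them.

First, subtract the GFP-only background from each partner's intensity. Next, normalize that value to FMRP in the same sample. Then divide the normalized value for the digested sample by that for its matched buffer sample. Plot this fraction for every replicate, marking any measurements below the quantification limit. Show FMRP recovery alongside it so readers can see that bait loss does not explain the drop.

Describe Pur-alpha and YB-1 as associating with FMRP in an RNA-dependent manner under your lysis conditions. The experiment does not identify which transcripts are involved.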